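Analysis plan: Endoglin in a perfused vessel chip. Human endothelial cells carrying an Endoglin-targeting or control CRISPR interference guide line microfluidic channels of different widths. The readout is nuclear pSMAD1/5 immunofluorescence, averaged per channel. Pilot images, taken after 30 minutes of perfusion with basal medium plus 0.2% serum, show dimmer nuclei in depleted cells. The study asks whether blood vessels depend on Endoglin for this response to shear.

The primary comparison will use unstarved chips maintained in 20% serum, because the pilot perfusate supplies too little BMP9/10 to represent blood and can inflate a co-receptor's importance. Separate chips will be fixed at 30 minutes and 24 hours.

We will estimate depleted-to-control ratios for static, low-shear and high-shear channels at each time. Times will not be pooled, since an undetectable early effect may become a later increase. That expectation comes from limited HUVEC culture evidence, so tests will be two-sided. Only a deficit persisting in 20% serum will support a physiological requirement.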